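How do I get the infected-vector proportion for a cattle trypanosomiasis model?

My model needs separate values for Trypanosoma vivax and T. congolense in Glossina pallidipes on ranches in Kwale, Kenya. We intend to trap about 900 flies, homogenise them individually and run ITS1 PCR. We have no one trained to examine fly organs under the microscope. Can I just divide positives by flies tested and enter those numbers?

That fraction may be too high, because a fly can test positive just from drinking an infected cow's blood. Going by bench experience, expect the signal from such a meal to last up to eight days in the abdomen but only about one in the head. Wild tsetse feed about three or more days apart, so a whole-fly extract can reflect several meals. **Extract the head plus proboscis instead**, which should remove some of those positives while still detecting both your parasites.

1. Put the catch in 95% ethanol at 4 °C, noting site, species, sex, wing-fray age and visible blood.
2. Cut off each head with its proboscis, using a new blade and dish. Soak forceps in 10% bleach for over three minutes between flies, then rinse. Save the abdomens.
3. Freeze the tube in liquid nitrogen, crush the head, purify on a column and elute in 60 µL.
4. Run ITS1 PCR on 20–200 ng DNA in 10 µL for 35 cycles, annealing at 58 °C. T. vivax gives about 250 bp, T. brucei 480 bp and T. congolense 600–700 bp.
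5. Sequence representative bands, and confirm that negative extracts amplify with tsetse primers.
6. Test some matching abdomens, eluted in 100 µL. Stay with heads if abdomen-only positives cluster in fed flies and head positives do not. Drop freshly fed flies if head positives also track feeding. If abdomen-only positives are common whatever the feeding state, ask a partner laboratory to dissect fresh midguts.

For each parasite, divide positive heads by heads with amplifiable DNA. This measures DNA detection, whereas a transmission model usually needs flies able to infect cattle. Enter it as an observed DNA-positive proportion, make the share of those flies that can transmit a separate parameter, and vary that parameter in your sensitivity analysis.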